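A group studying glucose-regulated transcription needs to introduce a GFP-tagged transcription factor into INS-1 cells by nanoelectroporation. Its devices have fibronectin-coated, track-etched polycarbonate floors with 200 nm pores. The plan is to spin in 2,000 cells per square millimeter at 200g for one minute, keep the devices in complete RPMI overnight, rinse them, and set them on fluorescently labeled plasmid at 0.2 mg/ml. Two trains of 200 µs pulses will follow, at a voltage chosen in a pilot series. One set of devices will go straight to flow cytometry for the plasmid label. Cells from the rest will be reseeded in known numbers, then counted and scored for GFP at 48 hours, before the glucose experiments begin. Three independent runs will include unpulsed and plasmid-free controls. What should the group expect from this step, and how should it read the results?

Delivery is likely to work in a useful fraction of cells, although the percentage cannot be predicted with confidence. The seeding density allows about 500 square micrometers per cell, ample room for INS-1 cells to contact the floor, and a night on fibronectin should give the adhesion that localized poration needs. The brief spin is gentle, 200 nm pores can pass plasmid under an electric field, and the pilot series addresses the balance between delivery and damage.

The immediate flow measurement is the easiest result to overread. Pulses can drive DNA against the membrane and leave it stuck there, making a cell fluorescent just as entry would. Unpulsed controls account for passive sticking but cannot account for this field-driven association. Even internalized plasmid may never reach the nucleus. That ambiguity would matter if the label were the only evidence of success, but the plan also scores GFP, which requires nuclear delivery and expression.

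Green signal at 48 hours could itself come from autofluorescence in these metabolically active cells, and the plasmid-free controls set that threshold. Residual plasmid label is an unlikely mimic provided the dye is spectrally distinct from GFP, as such a design ordinarily assumes. A high positive percentage could also conceal heavy cell loss, but reseeding known numbers and counting them against controls will expose poor subsequent survival or growth, even though it cannot separate the two.

The group should proceed as planned, expecting label-positive cells to outnumber GFP-positive cells, perhaps considerably. The label should be read as plasmid associated with cells, the GFP fraction as transfection efficiency among survivors, and the counts as net recovery after reseeding. A gap between label and expression is no sign of failure in itself. Reproducible yields of GFP-positive cells across the three runs are the basis for starting the glucose experiments.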